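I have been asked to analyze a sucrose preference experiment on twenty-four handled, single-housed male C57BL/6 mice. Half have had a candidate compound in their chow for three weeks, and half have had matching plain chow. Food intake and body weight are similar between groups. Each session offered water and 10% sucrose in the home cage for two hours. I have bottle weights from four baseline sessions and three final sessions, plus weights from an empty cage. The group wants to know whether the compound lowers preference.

My first question is what happened to these mice just before the bottles went on. An unfamiliar intraperitoneal injection, even of saline, can make a well-handled mouse drink extra water during a short test. Preference then falls although sucrose drinking hardly moves. With that kind of dosing, I would want vehicle injections on consecutive days until water intake settled.

These mice ate their compound, so there was no injection to get used to. The existing baseline is suitable, and plain chow is the right control. I can do the ordinary analysis.

1. I will subtract each bottle's final weight from its starting weight, then subtract the loss from the matching empty-cage bottle. Mice offered strong sucrose drink so little water that a few drips matter.
2. I will check the records for leaks or blocked spouts, applying the same exclusion rule to both groups, and convert weights to volumes using each fluid's density.
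3. For every session, I will calculate preference as 100 × sucrose / (sucrose + water).
4. I will average the four baseline sessions and the three final sessions separately for each mouse, since the mouse is my experimental unit.
5. I will compare the change from baseline between diets and report the difference with its confidence interval.
6. I will plot sucrose and water volumes beside preference, so readers can see which bottle accounts for any change.

If treated mice show lower preference and lower sucrose intake than controls, I will report that as consistent with reduced reward. If only water rises, I will report increased water drinking, which would not establish a reward deficit. If the groups look alike, the interval will show how large an effect we could have missed. No additional preparation or sessions are needed, so I will start on the spreadsheet today.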